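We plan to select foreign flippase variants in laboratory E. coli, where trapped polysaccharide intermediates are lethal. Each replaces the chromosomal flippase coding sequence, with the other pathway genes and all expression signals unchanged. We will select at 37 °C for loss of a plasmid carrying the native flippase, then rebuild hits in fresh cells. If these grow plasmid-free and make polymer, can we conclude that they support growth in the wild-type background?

The usual worry is a suppressor elsewhere in the genome, which rebuilding in fresh cells addresses.

You are also relying on survival, and a test that needs little activity can pass weak proteins. That misleads when the test is easier than the intended job. Flippase variants selected with an inducible initiating enzyme, for example, often fail under native control, even when that selection strain makes almost normal polymer with its own flippase.

Your initiating enzyme, however, keeps its own promoter, and each variant sits in single copy at the native locus. The cells already face the demand you are asking about. So yes, go ahead as planned, and report that those variants support growth at native expression.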